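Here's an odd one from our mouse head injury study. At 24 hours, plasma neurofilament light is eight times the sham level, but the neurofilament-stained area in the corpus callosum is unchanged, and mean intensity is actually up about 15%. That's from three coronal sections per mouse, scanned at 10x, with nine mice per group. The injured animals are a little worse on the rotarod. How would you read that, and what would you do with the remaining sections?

I'd read that as real axonal injury that your area measurement is missing. Plasma neurofilament light can rise sharply when only a small fraction of axons is damaged, and at 24 hours most of those axons haven't been cleared. They swell and accumulate neurofilament, and compaction or proteolysis can expose epitopes, so staining can hold steady or brighten. At 10x, the densely packed callosum also merges into a nearly continuous signal.

The injury could also lie mainly outside your three sections, since plasma doesn't tell you the source. I wouldn't lean on the 15% rise until you've checked it against staining batch and variation between mice.

With the remaining sections, I would do the following.

1. Stain for APP first, as it accumulates where axonal transport is interrupted and works well at 24 hours. Try a few injured and sham sections with citrate retrieval, then run all the mice in balanced batches.
2. Co-stain for neurofilament, because the two markers pick up partly different damaged axons. SMI-32 is useful, as it is normally low in callosal axons. Check which subunit and phosphorylation state your original antibody recognises.
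3. Image at 40x or higher, ideally as confocal stacks, and count swellings and bulbs per square millimetre. Work blind on five or six matched levels, with one value per mouse. You can look for swellings on your existing slides today.
4. Include the cingulum, external capsule, fimbria and optic tracts, plus brainstem and cerebellum if available, given the rotarod result.
5. Add Iba1 and GFAP to help locate lesions, though both responses are usually stronger after several days. Keep some sections in reserve.

Callosal swellings would confirm that the area measure missed the damage, while a clean callosum with positive tracts elsewhere points to sampling. If everything is negative despite a working positive control, check the cortex under the impact, and plan silver staining or EM at three to seven days in the next cohort.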